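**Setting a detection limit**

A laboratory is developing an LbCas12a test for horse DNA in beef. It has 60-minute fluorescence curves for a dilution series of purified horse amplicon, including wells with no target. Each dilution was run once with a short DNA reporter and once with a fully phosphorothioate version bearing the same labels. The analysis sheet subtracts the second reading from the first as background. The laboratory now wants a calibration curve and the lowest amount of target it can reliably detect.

A detection limit depends on what is counted as background, and this subtraction assumes that the modified reporter stays whole. Activated LbCas12a, however, cleaves reporters bearing phosphorothioate or 2′-O-methyl throughout. Their fluorescence rises less than that of DNA, but it still reflects real activity. Subtracting it flattens the calibration curve and can make the test appear less sensitive.

A reporter intended to measure background should carry locked nucleic acid (LNA) at every position. Strands that retain some DNA are cut more slowly or at preferred sites, and poor designs can be about half gone in a couple of hours. Because the supporting evidence is narrow and findings vary between laboratories, verify protection before recalculating.

1. Prepare 50 nM LbCas12a and 50 nM guide at 37 °C, with and without 20 nM target.
2. Test the LNA, phosphorothioate and DNA reporters separately at 200 nM, reading beyond 60 minutes.
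3. Compute each cleaved fraction as (F − F0)/(Fmax − F0). F and F0 are that reporter's signals with and without target, and Fmax comes from an equimolar, fully digested DNA reporter with matching labels. Require a strong DNA rise and an LNA value indistinguishable from zero. This also measures the phosphorothioate leak, for which no general rate exists.
4. Sample a reaction containing 500 nM LNA reporter over time, heating each aliquot at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel must show a lasting full-length band and no fragments.
5. Repeat the dilution series with replicates, using the validated reporter for background.
6. Fit the linear range and estimate the detection limit as 3.3 times the standard deviation of the corrected blanks divided by the slope.

Meanwhile, the existing DNA wells without target provide a provisional baseline. Crude meat extracts would need separate validation.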